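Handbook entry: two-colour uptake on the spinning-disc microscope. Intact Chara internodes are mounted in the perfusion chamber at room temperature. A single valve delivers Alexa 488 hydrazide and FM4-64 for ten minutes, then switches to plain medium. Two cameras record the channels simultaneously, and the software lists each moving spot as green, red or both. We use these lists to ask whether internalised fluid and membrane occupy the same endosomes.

1. Chill cells for ten minutes to pause endocytosis. Even with simultaneous delivery, the wall may delay one dye, producing single-colour endosomes that mimic sorting.
2. Load 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice, so both reach the membrane before uptake resumes.
3. Wash ice-cold for ten minutes to reduce background, then allow 40 minutes at room temperature for uptake.
4. Compare the fraction of green spots containing red with warm loading at the same chase time. Mismatch that cold loading removes probably reflects staining or detection, although the wall's role is unproven.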